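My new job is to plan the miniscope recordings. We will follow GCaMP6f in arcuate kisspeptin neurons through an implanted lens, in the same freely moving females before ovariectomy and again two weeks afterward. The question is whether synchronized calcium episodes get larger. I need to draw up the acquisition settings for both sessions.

I can't assume that one mouse means one brightness. In widefield slices from Kiss1-cre × ROSA26-CAG-GCaMP6f adults, these neurons rest severalfold brighter after gonadectomy. That is unproven in vivo, but my presurgery settings might clip later episodes.

I'll start by piloting two or three mice in each state, checking quiet baselines and the largest episodes. If one LED level keeps peaks unsaturated and intact signals well above noise, I'll keep it. Otherwise I'll fix exposure and gain, match baselines with the LED below roughly 30% of range, confirm that peaks fit, and log each session's power.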